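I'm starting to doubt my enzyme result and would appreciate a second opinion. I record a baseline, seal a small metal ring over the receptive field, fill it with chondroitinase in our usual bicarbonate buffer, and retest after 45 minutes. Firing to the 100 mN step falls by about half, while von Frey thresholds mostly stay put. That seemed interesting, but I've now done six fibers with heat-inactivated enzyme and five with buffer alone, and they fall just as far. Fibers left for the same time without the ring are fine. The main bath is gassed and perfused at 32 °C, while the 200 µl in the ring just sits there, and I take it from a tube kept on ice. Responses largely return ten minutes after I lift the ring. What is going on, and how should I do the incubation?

The incubation itself is suppressing the fibers, so these data don't yet show a chondroitinase effect. Most likely the stagnant buffer becomes hypoxic and turns alkaline as it loses CO2. Cold solution may contribute, although 200 µl should warm well before 45 minutes, and the ring may be compressing the skin or axon. All could reversibly reduce firing while leaving coarse von Frey thresholds unchanged.

To separate them, run a few fibers with the ring sealed as usual and warm, gassed buffer exchanged continuously or every few minutes. If responses hold, it was the solution. If they still fall, use a wider, lighter ring sealed with grease. Also measure pH and temperature inside the ring after one old-style incubation.

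For the experiment, dilute concentrated enzyme into freshly gassed buffer at 32 °C just before use, and refresh it on the same schedule. Avoid bubbling the enzyme, since foaming denatures it. Oxygenated HEPES buffer at pH 7.4 is a good alternative if pH keeps drifting.

Then lift the ring and wash for 15 to 20 minutes before retesting, since digestion should outlast the artifact. Interleave heat-inactivated controls and confirm digestion by staining for chondroitin sulfate stubs. If your enzyme-treated fibers already recovered as fully as controls, that suggests either little effect or poor penetration, and the staining will help you decide which.

If an enzyme effect on firing emerges, measure force at the first spike during a slow, feedback-controlled ramp before calling threshold unchanged, since a sizable shift can fall between neighboring filaments.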